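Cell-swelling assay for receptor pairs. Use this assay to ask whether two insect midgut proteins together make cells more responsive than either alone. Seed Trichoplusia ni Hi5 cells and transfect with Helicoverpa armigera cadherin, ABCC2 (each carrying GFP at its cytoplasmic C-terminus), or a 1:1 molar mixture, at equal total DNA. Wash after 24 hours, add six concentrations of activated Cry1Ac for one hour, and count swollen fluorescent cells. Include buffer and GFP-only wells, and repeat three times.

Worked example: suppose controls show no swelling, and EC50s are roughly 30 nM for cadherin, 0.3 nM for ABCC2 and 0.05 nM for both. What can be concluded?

Let's first work out what we would expect without cooperation. Cadherin alone needs a hundred times more toxin than ABCC2, so at 0.05 nM it should contribute almost nothing. If the two acted independently, the mixture would behave much like ABCC2 alone, with an EC50 around 0.3 nM or somewhat higher. We see a value sixfold lower.

Now, what else differs between those wells? At equal total DNA, the mixture gets roughly half as much of each plasmid. That difference doesn't cancel, but it should work against the mixture. Counting only fluorescent cells largely removes differences in transfection efficiency, and any green cells expressing just one receptor would again dilute the enhancement.

Next we have the GFP tags, which are bulky and can weakly dimerize. Their individual effects should carry over, because we use the same constructs singly and together, and each fusion clearly supports a toxin response. A tag-mediated contact between cadherin and ABCC2 would be unique to the mixture, however, and the GFP-only wells wouldn't reveal it. To explain our result, that weak, unselective contact would have to create a productive partnership worth a sixfold gain, from the opposite side of the membrane to toxin binding. The tags might shift the exact EC50s, but they are unlikely to create the effect.

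We can conclude that either protein makes Hi5 cells responsive to Cry1Ac, that ABCC2 confers about 100-fold greater sensitivity than cadherin, and that the two act synergistically in this assay. Together they make cells about sixfold more sensitive than ABCC2 alone and 600-fold more sensitive than cadherin alone. This is functional cooperation, and it leaves open whether the mechanism is toxin handover, a physical complex or improved surface expression.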